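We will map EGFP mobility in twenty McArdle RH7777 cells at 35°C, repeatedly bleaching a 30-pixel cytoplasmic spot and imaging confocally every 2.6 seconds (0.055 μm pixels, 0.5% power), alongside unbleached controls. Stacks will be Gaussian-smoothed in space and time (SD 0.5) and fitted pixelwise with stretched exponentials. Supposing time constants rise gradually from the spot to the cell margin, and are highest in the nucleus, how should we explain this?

A pixel's time constant describes how quickly bleaching elsewhere drains its fluorescence, so it depends on the route to the spot as well as on mobility. Taking roughly 25 µm²/s for cytoplasmic EGFP, diffusion over 10–20 µm takes roughly one to four seconds. This is comparable to the frame interval, so distant pixels can lag modestly behind those beside the 1.65 µm spot.

One concern is that dim pixels mixing cell and background can give poorly constrained, inflated fits. However, smoothing with an SD of half a pixel spreads signal by only about 0.03 µm, and optical blur extends over roughly 0.2–0.3 µm. That could create a thin abnormal rim, but neither a gradient spanning many micrometres nor a maximum throughout the nucleus. Imaging losses should be small at 0.5% power, and the unbleached controls measure them.

The pattern is best explained by diffusion towards a local sink, combined with a barrier at the nuclear envelope. Peripheral cytoplasm empties later because its EGFP has farther to travel, with no need for lower mobility there. The nucleus empties most slowly because EGFP, at about 27 kDa, must first leave by relatively slow passive passage through nuclear pores, even though it moves rapidly within the nucleoplasm.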